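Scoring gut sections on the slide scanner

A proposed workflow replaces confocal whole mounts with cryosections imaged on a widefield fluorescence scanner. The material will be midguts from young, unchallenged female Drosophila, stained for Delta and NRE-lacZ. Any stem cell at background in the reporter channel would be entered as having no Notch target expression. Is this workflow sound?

It needs changing. NRE-lacZ misses weak Notch target expression in these stem cells, and sectioning or scanning does not repair that.

1. Section E(spl)mβ-lacZ guts. This reporter reveals faint stem cell expression alongside the much stronger enteroblast signal.
2. Assign stem cells by Delta staining, because β-galactosidase now appears in both cell types.
3. Scan reporter-free sections with identical exposure and processing. A faint signal is only interpretable against the tissue's own background.
4. Include stem cells without a bright neighbour, because light from an enteroblast can spill into the next cell.
5. Run Notch RNAi guts in parallel and confirm that the faint signal goes. Staining that survives effective knockdown cannot be counted as Notch activity. Note that these guts form stem-cell-like tumours, so cell state and neighbours also change.
6. Keep the scores qualitative, since scanner intensity is not an established measure of graded or current signalling.
7. Enter blank cells as "reporter-negative", and enter faint staining that passes these controls as "Notch-dependent expression".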